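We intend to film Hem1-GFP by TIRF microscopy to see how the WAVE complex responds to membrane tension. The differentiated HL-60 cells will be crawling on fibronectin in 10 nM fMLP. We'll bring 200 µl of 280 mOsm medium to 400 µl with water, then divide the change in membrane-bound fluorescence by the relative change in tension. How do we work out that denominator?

Start from the energy of a membrane tether. A tube of radius r costs πB/r + 2πrT per unit length, where B is bending rigidity and T is apparent tension. Minimizing over r gives the holding force F = 2π√(2BT). For constant B, your denominator is therefore (F₁/F₀)² − 1, using forces before (F₀) and after (F₁) dilution.

It cannot be read from the water added. Your mixture is 140 mOsm, which leaves crawling, stimulated HL-60 cells polarized and F₁ not detectably above F₀. You could be dividing by nearly zero. Adding 600 µl instead gives 70 mOsm, which abolishes polarity and makes F₁/F₀ about 1.5, for a denominator of roughly one.

Labs have not all found the same response, so obtain your own forces. Pull tethers from individual cells at baseline, just after dilution and five minutes on. Include both doses and an isotonic addition, with fMLP unchanged. If only 70 raises force, search between the doses. Film at the mildest effective one, use its measured denominator, and confirm the WAVE response by stretching.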